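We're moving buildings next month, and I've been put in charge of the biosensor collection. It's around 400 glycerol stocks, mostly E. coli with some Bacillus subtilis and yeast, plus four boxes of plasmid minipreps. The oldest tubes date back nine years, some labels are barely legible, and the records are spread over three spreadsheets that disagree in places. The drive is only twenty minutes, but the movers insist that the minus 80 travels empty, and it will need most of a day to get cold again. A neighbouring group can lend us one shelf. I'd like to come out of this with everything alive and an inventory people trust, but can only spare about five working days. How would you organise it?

I'd move the collection as it is, using the borrowed shelf, and save most of the checking for afterwards. Four hundred stocks fill only five or six boxes. Confirm that the neighbours' freezer is staying put, and book about 10 kg of dry ice per trip.

Spend day one merging the spreadsheets, keeping the originals and flagging conflicts. On days two and three, work through the boxes on dry ice with a colleague, photographing labels, recording positions and giving each tube a unique number on a label rated for frozen surfaces. Mark each entry as consistent, doubtful or missing, and discard nothing yet.

Use day four to back up the 20 or 30 irreplaceable strains from cultures started beforehand (LB with appropriate selection for bacteria, YPD or dropout medium for yeast). Freeze in 15 to 20% glycerol and store separately. The minipreps can travel cold and go into any minus 20.

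Day five is the move. Leave the stocks on the borrowed shelf until your freezer has held minus 80 overnight, then bring them over in a vented dry ice box, outside the passenger compartment. If the shelf falls through, topped-up dry ice will hold them for several days.

Afterwards, streak a dozen, favouring the oldest, and sequence doubtful stocks as people need them. Keep one inventory with one owner, and make the old sheets read-only.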